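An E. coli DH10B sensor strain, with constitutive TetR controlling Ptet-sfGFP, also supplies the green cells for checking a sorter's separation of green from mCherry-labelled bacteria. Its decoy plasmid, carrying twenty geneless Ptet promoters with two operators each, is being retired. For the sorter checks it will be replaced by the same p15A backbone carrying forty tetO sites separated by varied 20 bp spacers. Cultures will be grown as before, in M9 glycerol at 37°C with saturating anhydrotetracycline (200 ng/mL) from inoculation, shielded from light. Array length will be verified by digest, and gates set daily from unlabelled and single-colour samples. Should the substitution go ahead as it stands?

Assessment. The sorter check needs green cells that are reliably distinguishable from red and unlabelled ones. A decoy influences that signal by binding TetR and so freeing the reporter promoter. Both plasmids carry forty operators on the same backbone, although spacing and sequence context could alter their effective capacity. Such a difference might shift a sensor's response at partial induction. With saturating anhydrotetracycline, TetR has largely released both decoy and reporter, and sfGFP output sits on a plateau where decoy strength hardly matters.

That argument depends on the inducer remaining in excess. A concentration of 200 ng/mL is roughly 0.45 µM, or more than two hundred thousand molecules per cell even at a billion cells per millilitre. This comfortably exceeds ordinary TetR abundance, and operator DNA does not consume inducer. Shielding limits photodegradation, while any thermal decay at 37°C will be the same as in the cultures already used successfully.

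A more specific concern is that closely packed operators loaded with TetR can stall replication forks. The compact array could do this more readily than the dispersed promoters, causing plasmid instability or elongated cells that distort scatter and singlet gating. The obstruction requires tightly bound repressor, however, and anhydrotetracycline is present from inoculation. The cells reaching the sorter will have spent their culture's growth with the array essentially unoccupied. Behaviour during uninduced sensing is a separate matter from this use.

Repeats can also be deleted, but varied spacers and the recA defect of DH10B reduce that tendency, and the digest will reveal substantial shortening. Even a shortened array would leave an induced cell green. Removing twenty active promoters might modestly change transcriptional burden and brightness, which gates drawn daily from single-colour samples will accommodate, since separation does not depend on reproducing a historical intensity.

There is high confidence that the replacement will give equally usable green cells under these growth conditions. The substitution can be made for the sorter checks without additional work.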